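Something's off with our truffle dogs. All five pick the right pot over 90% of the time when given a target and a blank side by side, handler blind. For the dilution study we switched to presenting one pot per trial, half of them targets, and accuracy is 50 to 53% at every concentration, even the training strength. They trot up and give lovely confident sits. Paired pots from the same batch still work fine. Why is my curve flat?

Your dogs are almost certainly sitting at nearly every pot, which scores 50% when half are targets. Pairs taught them to pick the better pot, and every trial ended in a sit, so they've never learned to say that nothing is there. Their paired performance shows that noses and samples are fine.

Split your existing results into targets and blanks. A high sit rate on both confirms it. Check too that sits on blanks haven't been earning treats or praise.

Teach an all-clear response, such as returning to the handler, and pay it as well as a find. At training strength, present a blank, call the dog back after its sniff but before it sits, reward, and gradually fade the call. Then mix targets and blanks equally in sessions of about 20 trials, with false sits earning only a short pause. Resume dilutions once each dog gets at least 85% of both types right for two sessions, handler blind. Keep some full-strength targets in every session, and record hits and false alarms separately.

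If you only need a detection threshold, the quicker route is to run the dilutions in pairs, with sides randomised and diluent in the blank, taking 75% correct as threshold. Either way, the current curve tells you nothing about sensitivity, so rerun those concentrations.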